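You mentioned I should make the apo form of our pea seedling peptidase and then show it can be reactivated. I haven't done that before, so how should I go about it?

Dialyse out the metal with a chelator, remove the chelator, then add metal back. I'd start by assuming zinc, and try a small portion first.

- Make 50 mM HEPES, 100 mM NaCl, pH 7.5, or use a buffer your enzyme likes. Treat it with Chelex, recheck the pH and store it in plastic. Avoid phosphate and DTT.
- Dialyse enzyme at roughly 0.5 to 1 mg/mL against at least 200 volumes containing 2 mM 1,10-phenanthroline, overnight at 4 °C with one change. Take a control through every step without chelator, matching any solvent.
- Remove the chelator with three changes of clean buffer or two desalting columns. Measure protein and activity, aiming for under 5% of the control's specific activity.
- Incubate diluted aliquots with 0, 0.1, 1, 10 and 100 µM zinc for 30 minutes, then assay. The range matters because excess zinc inhibits. Try cobalt and manganese up to 1 mM too, since some plant peptidases prefer manganese.

Give the control and enzyme-free blanks the same metal additions. Near-complete loss followed by recovery to around 70% or more is convincing.

If activity survives stripping, dialyse longer with 5 mM EDTA added, and check the assay reagents for stray metal. If it won't return, shorten the treatment and add metal promptly, because apo enzymes are often fragile. Failing that, try EDTA alone and add zinc back with and without 10 mM calcium, since phenanthroline occasionally inactivates irreversibly and some enzymes need both metals. This may not apply to yours, so check on a small fresh portion.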